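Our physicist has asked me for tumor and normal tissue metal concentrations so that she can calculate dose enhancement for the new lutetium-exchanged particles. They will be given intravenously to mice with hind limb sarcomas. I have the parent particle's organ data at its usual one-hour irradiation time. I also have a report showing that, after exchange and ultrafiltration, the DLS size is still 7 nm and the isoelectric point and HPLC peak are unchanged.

Sending the parent's numbers could understate the dose to healthy tissue. None of those checks establishes equal clearance, and DLS can miss the extra 1–2 nm that may slow renal filtration. That mechanism is uncertain, so I will measure. I will size both particles by Taylor dispersion and, regardless of the result, follow their metals in blood, tumor and surrounding muscle at 1, 4 and 24 hours and 7 days after a treatment dose. She will get concentrations from a time when blood and muscle have cleared and tumor remains high, and we will irradiate then.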